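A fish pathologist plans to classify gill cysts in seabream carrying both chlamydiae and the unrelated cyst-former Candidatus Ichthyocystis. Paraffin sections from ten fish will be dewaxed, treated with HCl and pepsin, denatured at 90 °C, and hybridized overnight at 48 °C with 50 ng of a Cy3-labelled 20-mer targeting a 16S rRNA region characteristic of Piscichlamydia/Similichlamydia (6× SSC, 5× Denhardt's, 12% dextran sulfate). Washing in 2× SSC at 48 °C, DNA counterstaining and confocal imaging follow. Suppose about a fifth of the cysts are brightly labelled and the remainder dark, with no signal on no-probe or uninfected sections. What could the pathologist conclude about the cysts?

My first question is whether the probe could also light up Ichthyocystis. Its cysts are densely packed with bacteria, so weak binding could add up, and neither the no-probe nor the uninfected sections test for that. The conditions are also only moderately stringent, with no formamide and a 2× SSC wash at 48 °C, so a target with one or two mismatches might retain probe.

However, Ichthyocystis is a betaproteobacterium, very distant from the chlamydiae. A 20-mer chosen from a region characteristic of Piscichlamydia and Similichlamydia should have several mismatches to its rRNA, enough to make a duplex unstable in that wash. The pattern is informative too. If the probe simply stuck to packed bacteria, or recognised Ichthyocystis rRNA, I would expect most cysts to glow to some degree. A bright minority among dark cysts in tissue carrying both organisms fits selective binding much better. A sequence comparison is an easy confirmation, but I doubt cross-reaction explains this result.

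I also wonder whether some dark cysts are chlamydial, with little rRNA or poor probe access. The bright cysts show that the pretreatment and hybridisation work, and a clear separation argues against widespread marginal staining. Occasional degenerate cysts, or chlamydiae lacking the target sequence, could still be missed, but with a second cyst-former known to be present I do not need them to explain the dark majority.

I would conclude that the labelled cysts, about a fifth of those examined, contain chlamydiae of the Piscichlamydia/Similichlamydia group, without distinguishing the two genera. The dark cysts, where the counterstain confirms bacterial contents, are most likely Ichthyocystis. That assignment is by exclusion, so I would report them as presumptive, adding an Ichthyocystis probe if positive identification or detection of mixed cysts is needed.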